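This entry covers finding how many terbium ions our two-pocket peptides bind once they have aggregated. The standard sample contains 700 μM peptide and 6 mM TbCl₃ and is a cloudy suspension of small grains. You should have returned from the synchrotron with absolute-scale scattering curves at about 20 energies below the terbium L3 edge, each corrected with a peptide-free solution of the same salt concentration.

1. Give the model sphere a separate TbCl₃ phase alongside peptide·Tbₓ and water. The blank cannot remove salt accumulated inside grains, and crediting that salt to the peptide can overstate binding roughly tenfold. Adding chloride to the complex does not cure this.

2. Calculate each solute's number density, nᵢ = φᵢdᵢN_A/Mᵢ, from its own volume fraction, mass density and formula mass, so that complex (1) and salt (2) can vary independently. Then n_Tb = xn₁ + n₂ and Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_w, where Z counts electrons per formula and ρ_w is 0.334 e/Å³.

3. Extract the nonresonant, cross and resonant terms and fit them as Δρ²P, Δρ·n_Tb·P and n_Tb²P. Fit jointly, because they share P, the absolute-scale scattering factor for lognormal spheres.

4. Record x as the stoichiometry, since n_Tb/n₁ includes salt.

5. Refit at several fixed x values within plausible density and fraction bounds, because different splits can fit equally well.

6. Assay washed pellets by ICP-OES and ultraviolet absorbance, because the salt phase is only inferred. Prefer that ratio when x is loosely determined.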